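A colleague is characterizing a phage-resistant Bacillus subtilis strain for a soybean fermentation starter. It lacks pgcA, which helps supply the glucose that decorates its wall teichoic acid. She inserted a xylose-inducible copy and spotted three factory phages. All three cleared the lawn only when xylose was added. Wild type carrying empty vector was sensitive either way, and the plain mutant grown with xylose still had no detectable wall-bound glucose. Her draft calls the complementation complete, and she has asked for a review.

Put the empty vector into the pgcA mutant and test the phages on it with the same concentration of xylose. Her comparison changed the available sugar along with gene expression, and an inducing sugar can sometimes reverse a metabolic mutant's resistance unaided. Empty vector in an already sensitive wild type cannot expose that. Neither can the wall assay, since receptor below its detection limit may support plaques. The lack of an obvious pathway from xylose would be no guarantee either.

The repeat should go as follows.

1. Prepare lawns of wild type, empty-vector mutant and complemented mutant side by side, each with and without xylose.
2. Spot tenfold dilutions of all three phages, because phages that use the same polymer can respond differently. Calculate efficiency of plating as the titer on the test strain divided by the wild-type titer on the same medium.
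3. Examine the empty-vector mutant on xylose first. Continued resistance, alongside a sensitive complemented strain, establishes rescue by pgcA. With partial recovery, credit pgcA only with the gain beyond it. Equal sensitivity makes the test uninformative, and she should switch to the native promoter or a non-sugar inducer.
4. Check the uninduced plates. Promoters can leak, so plaques on the complemented strain there support complementation if the empty-vector mutant has none.
5. Test the plain mutant with galactose and other sugars to see whether resistance depends on the medium. If she adds glucose for repression, every strain needs that condition too, since glucose can itself alter infection.

The evidence for inducer rescue comes from spot assays in one Erwinia background, so it may not occur in her strain. If it does, the deletion still matters, but its protection depends on the medium. For now, the draft should report that susceptibility returned in the complemented strain on xylose, with an effect of xylose itself not yet excluded.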